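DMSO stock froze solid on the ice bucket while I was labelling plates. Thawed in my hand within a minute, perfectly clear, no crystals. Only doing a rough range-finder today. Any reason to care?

No, carry on. DMSO freezes at about 18.5 °C, so it is expected to go solid on ice, and one extra freeze and thaw is harmless for most small molecules. A clear solution with no crystals is what you want to see.

- Vortex and briefly spin it before pipetting, since freezing can leave the concentration uneven.
- Keep it capped at room temperature while you work, and let it warm before opening, because DMSO takes up water from the air.
- Add it to warm or room-temperature medium and mix straight away, as cold medium encourages precipitation.

If you'll be going back to this stock often, split it into small aliquots before it returns to the freezer.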